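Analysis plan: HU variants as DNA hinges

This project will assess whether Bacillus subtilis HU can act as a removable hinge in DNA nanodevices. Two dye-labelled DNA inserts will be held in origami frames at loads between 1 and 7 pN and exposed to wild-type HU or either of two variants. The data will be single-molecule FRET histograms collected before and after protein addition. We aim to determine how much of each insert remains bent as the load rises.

Scoring every new FRET population as bent could overstate how well a hinge works under load. Protein and origami together can generate intermediate density that protein-free frames never show. If it contributes a fraction m of events, the true bent fraction f is overstated by m(1 − f). The error peaks where bending is rare, flattening the load curve.

We will therefore begin by measuring both labelled inserts as free duplexes, alone and with each HU protein. Buffer, concentrations and burst filters will match the frame experiments. These measurements will define the unbent and bent positions, including any real bent peak at intermediate efficiency. Frames with cut springs will supply a zero-force comparison.

Next, we will decide how to treat any extra density. It will qualify as background only if it is absent from protein-bound duplex samples yet persists on frames across inserts, proteins and loads, including zero. If it appears without the frame or changes systematically with load or protein, its area will remain free. We will then examine dye effects, partial bending and exchange with dwell times near or below the observation window.

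If background is confirmed, we will estimate its area from normalised histograms with widely spaced outer peaks. Protein-free histograms will receive one Gaussian. Frame histograms with protein will receive unbent and bent Gaussians plus a middle Gaussian held at that area. This accounts for the extra events without letting the component swallow real signal. Hinge performance will be calculated as f = A_bent/(A_bent + A_unbent).

Finally, we will check residuals across all conditions and test whether our conclusions hold over a plausible range of fixed areas. Estimates from bent peaks that overlap the background will be flagged as less certain. We will publish the component and controls without assigning it a hinge conformation. Its mechanism is unknown, and we will not assume that it occurs with HU unless these controls show it.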